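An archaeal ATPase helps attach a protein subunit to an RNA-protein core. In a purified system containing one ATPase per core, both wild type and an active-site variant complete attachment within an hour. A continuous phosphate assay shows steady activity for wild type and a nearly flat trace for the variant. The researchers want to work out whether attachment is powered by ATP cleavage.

The usual approach equates a flat trace with no cleavage and declares hydrolysis dispensable, but the trace counts only phosphate that leaves the enzyme.

Consider the cycle of binding, cleavage and release. With saturating ATP and effectively irreversible steps, one cycle takes 1/kc + 1/kr, where kc and kr are the cleavage and release rate constants. The steady rate per enzyme is therefore:

v = kc × kr/(kc + kr).

As kr approaches zero, v vanishes however large kc is. Meanwhile, the fraction of enzymes that have cleaved once by time t is 1 − exp(−kc × t), which does not involve kr. With one enzyme per core, every core could receive one cleavage despite a flat trace.

The quantity to measure is thus total ADP. Incubate variant and cores with alpha-labelled ATP, denature timed samples, separate the nucleotides and subtract a cores-only blank. A plateau near one ADP per enzyme leaves cleavage a possible driver. Also compare attachment with buffer, ATP and AMP-PNP. Stimulation by this non-hydrolysable analogue suggests binding suffices, whereas failure could reflect poor mimicry.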